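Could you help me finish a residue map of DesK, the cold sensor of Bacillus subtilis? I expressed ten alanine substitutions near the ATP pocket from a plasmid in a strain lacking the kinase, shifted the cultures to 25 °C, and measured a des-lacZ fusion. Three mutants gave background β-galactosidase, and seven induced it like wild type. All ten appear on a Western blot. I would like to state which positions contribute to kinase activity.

A kinase can lose much of its activity and still switch its reporter fully on. Your seven inducers may therefore include severely impaired enzymes, and neither the blot nor additional cultures can identify them. You need to measure autophosphorylation itself.

1. Purify those seven first, together with wild type and a control carrying alanine at the phosphoaccepting histidine.
2. Run a wild-type time course with [γ-32P]ATP to find the linear range, because slow variants can catch up at late times.
3. Label equal amounts of each protein within that range, separate by SDS-PAGE, and quantify the autoradiograph and Coomassie stain. Do this at least three times.
4. Plot background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope.
5. Set a cutoff outside the scatter among wild-type preparations. One half is a reasonable, though arbitrary, start.

An inducer below the cutoff marks an important residue whose defect was masked in cells. One above it is unimportant under these conditions, and one whose confidence interval spans it stays unresolved. Report both assays together.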